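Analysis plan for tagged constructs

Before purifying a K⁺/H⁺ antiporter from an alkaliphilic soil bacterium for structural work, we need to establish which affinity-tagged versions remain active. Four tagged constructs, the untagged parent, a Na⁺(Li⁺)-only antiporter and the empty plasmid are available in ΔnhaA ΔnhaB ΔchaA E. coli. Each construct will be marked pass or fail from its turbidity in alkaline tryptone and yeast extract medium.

Score growth at 24 hours and 37 °C in medium with no added KCl, held at pH 8.0 by 100 mM HEPES–Tris. Supplementary potassium would let the host grow unaided and pass inactive constructs, while offsetting it with pH 8.5 could fail active ones.

Experience with this setting is slight, so first verify that the parent grows, both negative controls fail, and all strains grow at pH 7.0. Reassess failed constructs against empty plasmid with 87 mM KCl, and verify passing ones by acridine orange dequenching in everted vesicles.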